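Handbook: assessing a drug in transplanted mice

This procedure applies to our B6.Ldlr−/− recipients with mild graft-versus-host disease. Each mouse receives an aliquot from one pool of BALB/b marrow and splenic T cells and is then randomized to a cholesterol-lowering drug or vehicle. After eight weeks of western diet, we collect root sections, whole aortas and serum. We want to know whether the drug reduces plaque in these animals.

Both arms receive the same graft pool, so their plaque macrophages share one genetic background. Trouble arises when donors differ: resistant BALB/b grafts can yield less plaque than B6 grafts despite harmful T cells. Studying alloreactivity then requires same-donor marrow with and without T cells, plus a syngeneic pair as a check. Here, the ordinary drug-versus-vehicle comparison is right.

1. Measure root and whole-aorta plaque on coded samples, so that expectations cannot influence tracing.

2. Subtract the vehicle mean from the drug mean and report a confidence interval. Randomization lets you attribute the difference to treatment.

3. Compare weight and survival, because unequal illness or losses can distort plaque results.

4. Report cholesterol and lipoprotein fractions to confirm that the drug acted as intended.

5. Check that vehicle mice developed measurable lesions, because laboratories report mixed results with transplant models.

6. State the result as the drug's effect in these recipients, since the experiment does not ask whether any benefit is specific to alloreactivity.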